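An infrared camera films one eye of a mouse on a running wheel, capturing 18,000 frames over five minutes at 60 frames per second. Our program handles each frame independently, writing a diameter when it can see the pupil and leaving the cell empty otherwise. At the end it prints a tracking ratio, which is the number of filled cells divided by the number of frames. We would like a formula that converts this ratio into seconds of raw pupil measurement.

Each filled cell represents 1/60 second, so n filled cells represent n/60 seconds. The ratio is r = n/18,000, and substitution gives a measured time of 300r seconds.

This derivation would fail if the numerator included frames without diameters. That happens with SMI's tracking ratio, which credits blink-labeled time, including long dropouts mistaken for blinks. Here, both a closed eyelid and a lost pupil leave empty cells, so both already reduce r.

Multiply the ratio by the duration as usual. A ratio of 0.90 corresponds to 270 seconds.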